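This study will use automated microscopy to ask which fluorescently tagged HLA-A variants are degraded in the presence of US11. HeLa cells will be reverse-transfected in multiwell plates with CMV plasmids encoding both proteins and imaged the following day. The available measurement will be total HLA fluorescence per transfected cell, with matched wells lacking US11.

Base the primary analysis on the lowest substrate dose that can be imaged reliably. CMV-driven HLA can persist despite US11 binding, so the brightest wells may falsely suggest resistance.

Plate standard, one-fifth and one-twentieth substrate doses, with and without fixed US11, equalizing DNA with promoterless filler. Calculate fractional loss, normalized to an unrelated protein carrying the same fluorophore. Interpret increasing loss on dilution as masking.

Score unresponsive variants as resistant only if per-cell expression has dropped, a sensitive control is degraded and pulse-chase shows no US11-dependent turnover. Otherwise, report them as unresolved.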